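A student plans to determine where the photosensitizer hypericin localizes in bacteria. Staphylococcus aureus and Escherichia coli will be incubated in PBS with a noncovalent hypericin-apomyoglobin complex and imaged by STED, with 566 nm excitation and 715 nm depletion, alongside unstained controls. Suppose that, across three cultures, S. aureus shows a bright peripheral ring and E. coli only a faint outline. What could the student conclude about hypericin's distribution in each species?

The main thing I would weigh is whether brightness fairly represents hypericin. It fluoresces as a monomer in protein pockets or lipid, but forms nearly dark aggregates in water. A faint E. coli outline could therefore conceal some drug. To reverse the comparison, however, E. coli would need to hold a large, selectively quenched pool. Apomyoglobin limits aggregation, and the Gram-negative outer membrane offers a simpler explanation because it restricts entry of such compounds. I would take the contrast seriously without converting it into a concentration ratio.

There is also the question of what the ring represents. Hypericin can leave its noncovalent carrier for bacterial lipid, so its fluorescence does not locate apomyoglobin. Typical STED resolution, roughly 50 to 100 nm, also cannot reliably separate wall from membrane. These limits affect the finer assignment, but neither would turn a cytoplasmic distribution into a peripheral ring. The unstained controls address autofluorescence, which matters most for the faint outline.

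With matched imaging settings and signals above those controls, the student can conclude that fluorescent hypericin concentrates at the S. aureus envelope, with little detectable in the interior. In E. coli it associates much more weakly with the cell periphery, consistent with an outer membrane barrier. The images do not establish which envelope layer holds the drug or whether it remains bound to its carrier.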